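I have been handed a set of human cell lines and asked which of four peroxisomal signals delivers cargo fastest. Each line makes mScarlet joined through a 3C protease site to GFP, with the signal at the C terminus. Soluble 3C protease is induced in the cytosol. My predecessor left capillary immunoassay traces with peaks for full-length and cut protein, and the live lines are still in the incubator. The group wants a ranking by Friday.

I could integrate the full-length peaks, but that assumes imported protein is safe. Human peroxisomes also accept folded proteins with partners attached, so 3C could travel in on the reporter and cut it there. Capillaries would miss this just as a blot would, making fast signals look slow.

What I need is the location of mScarlet. Cut early, it has no signal and stays in the cytosol. Cut after entry, it remains in the peroxisome.

I will collect unsaturated live confocal stacks with constant settings and draw masks from GFP. After background subtraction, mean mScarlet inside the masks divided by its cytosolic mean gives B. The imported share is roughly Bv/(Bv + 1 − v), where v is the peroxisomal fraction of cell volume. I cannot borrow a yeast value, so I will estimate v from mean peroxisome volume times number per unit cell volume.

I will rank at matched protease levels, with signal measurable in both compartments, after confirming that protease-free cells show only puncta. Co-import is my inference, so I will also check whether the full-length fractions fall below the imaging estimates.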